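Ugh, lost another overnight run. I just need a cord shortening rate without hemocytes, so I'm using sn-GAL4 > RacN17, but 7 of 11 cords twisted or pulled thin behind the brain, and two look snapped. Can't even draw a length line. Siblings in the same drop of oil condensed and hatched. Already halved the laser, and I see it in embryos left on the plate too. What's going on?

Most likely it's the genotype, because RacN17 strands hemocytes in the head without removing them. They keep secreting collagen IV there, so the front of the CNS probably gets coated and tightens while the rest stays nearly bare, which could twist, thin or tear the cord. The gut can also herniate and deform it. Trapping impairs shortening more than removal does, so it overstates the need for hemocytes. Your healthy siblings and affected plate embryos rule out the laser and mounting.

For a rate without hemocytes, switch to srpAS mutants over a fluorescent balancer, avoiding srp nulls, which fail at germ band retraction. Crossing sn-GAL4 to UAS-reaper may be quicker, but check for survivors at stages 13 to 14, including in the head, and add hid if needed. Expect reduced shortening in a cord that should stay measurable.

Before another overnight, fix stage 15 and 16 embryos and stain with anti-HRP, plus hemocyte and collagen IV markers. Thinning near the edge of a collagen-rich anterior patch supports uneven coating. The other candidate is driver expression in neurons or glia, so check sn-GAL4 > GFP, and use srpHemo-GAL4 if cells within the cord light up.

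If movies remain troublesome, get a population rate from cord lengths in timed, one-hour collections of hemocyte-free embryos, staged by the gut. You may also salvage local rates from your existing movies by tracking segment spacing before the distortion starts, but report them as migration-blocked. Even the straight cords aren't hemocyte-free, and may just have the weakest migration block.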